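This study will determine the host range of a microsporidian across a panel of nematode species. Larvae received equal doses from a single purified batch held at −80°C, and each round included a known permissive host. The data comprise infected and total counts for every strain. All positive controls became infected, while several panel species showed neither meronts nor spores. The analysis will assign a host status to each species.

Positive results will be accepted. Negatives will remain unresolved until repeated at the same dose, with controls, using unfrozen spores plated on the day of purification. Freezer storage can abolish infection of a marginal host without making a permissive control fail. Because support for this effect is limited, we will record storage history and tabulate fresh and frozen results separately. Species infected only by fresh spores will be classed as weakly susceptible. Those still negative will be reported as "no infection detected", with a 95% upper bound of about 3/n for n freshly exposed animals.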